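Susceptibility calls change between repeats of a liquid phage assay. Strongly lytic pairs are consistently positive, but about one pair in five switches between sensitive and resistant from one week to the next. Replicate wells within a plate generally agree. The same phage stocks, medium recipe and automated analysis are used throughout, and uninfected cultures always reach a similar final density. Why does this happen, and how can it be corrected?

The likeliest explanation is that the switching pairs have intermediate activity, and small weekly differences in the bacterial inoculum push them across your cutoff. Replicate wells agree because they share one culture, and final density hides differences in starting number, lag and receptor expression. Strong phages win regardless.

I would address the causes in this order.

1. The inoculum varies in age or density, which changes how long the phage has to multiply before growth slows. Fix the overnight incubation time, subculture 1:100, grow to an OD600 of 0.3 to 0.5, and dilute to about 10^6 CFU/mL. Add phage within 15 minutes and verify the inoculum by colony counts.

2. The cutoff turns small differences into opposite calls. Plot the continuous scores across weeks, and if the switching pairs cluster near the threshold, add an intermediate category spanning about two between-run standard deviations on either side. Normalise to each strain's control on the same plate.

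3. The starting population differs, through phase-variable receptors or early resistant mutants. Suspect this when scores jump widely or several phages switch together on one strain. Streak fresh from frozen stock and pool several colonies. If lysis is consistent but regrowth varies, score the two separately.

4. The phage dose has drifted. Stock decay would mainly cause a one-way move towards resistance, but stored working dilutions can be erratic. Retitre the stocks and dilute fresh for each run.

To separate these quickly, take four switching pairs and test three independent colonies of each host, as both overnight and log-phase cultures, at two starting densities on the same day. Differences that follow culture age or density implicate preparation, while those that follow the colony suggest population variation.

For routine work, base calls on three separate days and include a borderline pair on every plate, since a strongly lytic control will not reveal drift. Settle any important pairs that remain ambiguous by efficiency of plating.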